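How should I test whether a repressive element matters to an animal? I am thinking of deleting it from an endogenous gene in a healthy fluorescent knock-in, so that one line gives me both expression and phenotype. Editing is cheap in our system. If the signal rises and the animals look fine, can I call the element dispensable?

Make the identical deletion in untagged animals too, and keep both parents as controls. A harmless-looking tag can conceal moderate overexpression defects. In C. elegans, losing both lin-28 microRNA sites retards development, but worms with C-terminal GFP on the protein merely get brighter, in all likelihood because GFP blunts its activity. Your fusion might do the same. Measure expression against the tagged parent, matching stage and cell type, and confirm by RT-qPCR that mRNA changes similarly in both backgrounds. Decide whether the element is dispensable from the untagged animals.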